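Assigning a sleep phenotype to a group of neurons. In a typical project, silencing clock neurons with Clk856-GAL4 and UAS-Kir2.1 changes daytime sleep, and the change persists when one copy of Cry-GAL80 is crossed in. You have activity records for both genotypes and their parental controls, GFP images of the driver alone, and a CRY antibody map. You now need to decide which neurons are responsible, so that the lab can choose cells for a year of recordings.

Do not assign the phenotype to CRY-negative neurons yet. GAL80 inhibits GAL4 by binding it, so a CRY-positive cell with abundant GAL4 may still be silenced by Kir2.1.

1. Tabulate driver strength and detectable CRY for each cell group. Do not rely on the Cry-GAL4 pattern, because promoter activity that gives visible labelling through GAL4 amplification may give too little GAL80 to repress anything.
2. Provisionally predict loss where CRY is present and the driver is moderate, and retention where CRY is undetectable. Flag the most strongly driven cells as possible escapers, especially with one GAL80 copy.
3. Image a GFP reporter in the behavioural genotype, with the same insertions and copy numbers, beside siblings lacking GAL80. This step matters most, because repression depends on the pairing. With DvPdf-GAL4, one Cry-GAL80 copy removes the fifth small ventrolateral neuron (s-LNv) and the CRY-positive dorsolateral neuron, yet spares the PDF-positive s-LNvs, which also contain CRY. That pattern is qualitative and cannot be transferred to your driver unchecked.
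4. Co-stain for PDF, PER or CRY, so that you can identify cells whether or not they retain GFP.
5. Score projections as well as cell bodies. Loss of one soma can fall within counting variation, whereas a missing tract is easier to recognise.
6. If escaping cells must be excluded, try a second GAL80 copy or add one specific to them, such as Pdf-GAL80 for PDF neurons. Image again, since neither fix is guaranteed, and repeat the sleep assay in that genotype.
7. Choose recording targets from the observed pattern. An effect that disappears with GAL80 points to cells that actually lost expression. An effect that survives could come from any cell still expressing, including CRY-positive escapers, so keep those on the candidate list until you have excluded them.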